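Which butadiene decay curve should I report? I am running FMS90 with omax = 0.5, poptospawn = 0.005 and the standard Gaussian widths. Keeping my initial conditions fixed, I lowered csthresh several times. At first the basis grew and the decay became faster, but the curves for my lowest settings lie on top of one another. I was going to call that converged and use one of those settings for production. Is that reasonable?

The detail that matters is that you varied csthresh while omax stayed at 0.5. Your reading is right.

Pushing a threshold to enlarge the basis goes wrong in FMS90 when that threshold is omax. It serves both as the least overlap a child may have with its parent at spawning and as the most it may have with existing functions after back-propagation. Near either 0.9 or 0.1, one of those checks can throw away useful children and hold population in the excited state. Your value sits in the middle of the recommended 0.4 to 0.6, and you never moved it.

There is no such opposing role for csthresh. Lowering it lets weaker coupling trigger spawning, so a curve that changes and then settles is showing ordinary convergence.

Take the largest value on your plateau that triggers spawning at the onset of each coupling peak, which you can see by plotting coupling magnitudes from your lowest-threshold runs. Use it for production and describe the result as converged in csthresh. Agreement with exact dynamics remains a separate question.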